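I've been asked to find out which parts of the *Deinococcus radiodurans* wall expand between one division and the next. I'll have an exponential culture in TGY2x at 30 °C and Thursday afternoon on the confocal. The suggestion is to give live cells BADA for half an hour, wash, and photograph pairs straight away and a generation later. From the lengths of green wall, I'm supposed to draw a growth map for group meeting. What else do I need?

I need Nile Red. With this pulse, BADA marks the outer wall but can leave septa unlabeled, and that dark wall goes on to expand too. If I traced only green, my map could credit all the growth to the outer wall.

So I'll shake the cells with 31 µM BADA for 15 minutes, add 15 µM Nile Red for 15 more, and rinse in medium. One aliquot gets imaged immediately, and a fresh one after about 130 minutes in the incubator. Filming with both lasers could stop growth. The red signal is noisier, so I'll view it separately.

At each time I want newly separated pairs, meaning elliptical, unnotched and without new septa. Starting pairs must have a complete green outline and a red-only septum. I'll fit ellipses to the membranes and compare green and red-only lengths, leaving out septa built during the chase. A gain in red-only length means septal wall expanded, whether before or after it became outer wall.

That measurement is serviceable, though not demonstrably better than alternatives. I'll book both channels for Thursday.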